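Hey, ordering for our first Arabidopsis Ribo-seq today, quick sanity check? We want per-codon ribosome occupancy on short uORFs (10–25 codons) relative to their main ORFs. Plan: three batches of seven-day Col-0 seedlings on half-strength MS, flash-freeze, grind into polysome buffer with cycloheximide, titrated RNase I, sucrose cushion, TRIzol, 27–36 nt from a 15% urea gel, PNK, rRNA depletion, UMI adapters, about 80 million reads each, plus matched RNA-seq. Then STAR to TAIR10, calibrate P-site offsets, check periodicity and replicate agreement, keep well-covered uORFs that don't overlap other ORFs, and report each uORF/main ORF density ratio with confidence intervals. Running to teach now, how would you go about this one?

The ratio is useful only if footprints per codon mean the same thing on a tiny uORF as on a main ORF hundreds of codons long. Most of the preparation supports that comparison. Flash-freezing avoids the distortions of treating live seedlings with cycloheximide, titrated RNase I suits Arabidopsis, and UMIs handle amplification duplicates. The gel window is less clearly neutral, because footprint length depends on what the ribosome is doing. Ribosomes with a vacant A-site protect only about 21–25 nt, and cycloheximide in the buffer cannot be assumed to eliminate them. A cut beginning at 27 nt therefore counts only some ribosomes.

Would it miss the same fraction in both regions? A main ORF averages over hundreds of codons, but every position in a tiny uORF lies near a start or stop, where ribosomes may wait with an empty A-site for a tRNA or release factor. Any such enrichment would make the ratio too low. Periodicity and replicate agreement describe only the retained reads, and trimming boundary peaks cannot restore missing ones. Direct evidence on uORFs is thin and the short-footprint share differs between labs, so the effect needs measuring in these libraries.

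The order can go ahead with the excision widened to about 20–38 nt. Assign P-sites separately for each length, confirm that the short reads are periodic, and compare long-only ratios with combined ones to see how much the narrow window would have cost.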